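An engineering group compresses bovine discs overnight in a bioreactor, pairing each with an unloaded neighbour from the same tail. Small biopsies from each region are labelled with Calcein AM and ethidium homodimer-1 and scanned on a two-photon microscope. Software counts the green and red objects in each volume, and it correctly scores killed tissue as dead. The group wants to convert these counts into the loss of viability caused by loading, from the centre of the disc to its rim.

Digest the biopsies briefly with collagenase before labelling, and verify every region against freshly dissected tissue. The reason follows from how the counts arise.

Suppose a volume holds L living and D dead cells. Let p be the fraction of living cells that turn green, and q the fraction of dead cells that turn red. Unlabelled cells go uncounted, so:

Measured viability = 100 × green/(green + red) = 100 × pL/(pL + qD).

For a mixed population, this is correct only when p equals q. In outer annulus, ethidium still labels well while p can approach zero, probably because Calcein AM penetrates poorly. For illustration, L = 90, D = 10, q = 1 and p = 0.003 give about 3%. The nucleus suffers less, creating a false gradient.

Two-photon optics cannot detect dye that never arrived, and pairing merely compares two distorted values. In killed tissue L = 0, so p drops out entirely. Only a live control tests it. The procedure must therefore raise p and check it:

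1. Obtain a fresh disc. Prepare a dead one in advance by two rounds of liquid nitrogen freezing and 37°C thawing, followed by 24 hours in PBS at 56°C.
2. Take 3–5 mm pieces without bone from nucleus, inner annulus and outer annulus.
3. Incubate all pieces in Collagenase P (1 mg/mL, serum-free high-glucose DMEM, 37°C, 1 hour).
4. Label in 1 mL serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 (37°C, 1 hour, darkness).
5. Wash twice, mount in PBS and scan without delay, using settings established on both controls.
6. Count at least three volumes per piece, clear of cut damage. Calculate paired differences once all fresh regions exceed about 85% and dead tissue is near zero.

The formula also shows that losing dead cells during digestion would inflate viability. Evidence against such loss is thin, so count red nuclei in killed biopsies with and without the enzyme.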